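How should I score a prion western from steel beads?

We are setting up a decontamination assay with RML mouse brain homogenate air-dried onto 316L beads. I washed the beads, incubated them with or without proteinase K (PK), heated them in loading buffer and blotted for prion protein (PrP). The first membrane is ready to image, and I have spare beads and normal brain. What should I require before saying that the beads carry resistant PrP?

Your lanes come from protein that met the protease while still stuck to steel, and that can change how survival looks. In suspension, PK trims disease-associated PrP from roughly 25–35 kDa to 19–30 kDa. After drying onto steel, it can instead leave weaker bands level with the undigested ones. If you insist on a downshift, or blame its absence on bad enzyme, you may call contaminated beads negative.

The deciding comparison is with uninfected beads, so run it this way.

1. Coat beads with infected or normal homogenate, drying and washing both identically.
2. Set up both bead types and both free homogenates, each with and without PK.
3. Begin with 25 µg/mL PK at 37°C for 30 minutes, shaking to keep the beads suspended.
4. Add reducing sample buffer straight into the digest to keep any released fragments. Heat for 10 minutes at 95°C and load supernatant from equal amounts of beads, handling it as infectious.
5. Probe with a core PrP antibody and examine both size ranges.

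Both bead types must show PrP without PK, and the normal beads need enough for its loss to mean something. PK must clear the normal beads and normal homogenate, and shift the infected homogenate. If normal beads retain signal, titrate PK until they clear. Their clearance shows that sticking to steel does not itself protect normal PrP.

With those controls satisfied, PrP remaining on infected beads is resistant at either position. Expect some fading, but set no fixed ratio.

Support for the unshifted pattern is qualitative and limited to one strain, antibody and digestion condition, so see what your own system gives. Confirm seeding by putting beads directly into real-time quaking-induced conversion, at the largest load that keeps uninfected controls negative. When you test cleaners, include water and sodium hydroxide treatments, and count unshifted survivors as contamination. Claiming lost infectivity still takes a bioassay.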